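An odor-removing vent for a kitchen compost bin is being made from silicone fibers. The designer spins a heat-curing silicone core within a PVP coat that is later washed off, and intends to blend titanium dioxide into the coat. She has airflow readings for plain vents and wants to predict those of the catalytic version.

The silicone is still liquid when the titania touches it. Airflow requires separate fibers, and once the coat dissolves, separation depends on properly set cores. ZnO placed this way can leave a nearly airtight film despite flawless fresh fibers and very little retained oxide. Hence she should cure and wash plain fibers first, then attach particles from isopropanol under 365 nm light at 5 mW/cm² for two hours. Neither the failure nor the remedy is established for titania, so she should compare fully washed vents with several plain ones for airflow and fusion.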